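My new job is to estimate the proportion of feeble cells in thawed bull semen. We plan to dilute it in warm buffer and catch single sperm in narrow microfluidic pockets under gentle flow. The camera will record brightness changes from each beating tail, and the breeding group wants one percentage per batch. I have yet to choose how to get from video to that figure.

"Feeble" describes a cell, whereas my camera sees what that cell happens to be doing in a cramped space. Those agree only if its activity is steady. Anything that alternates between effort and rest can be filed under either heading, depending on when I look, and a tidy two-peaked histogram won't tell me that this has happened.

Bacteria in tight traps behave in just that way. Sperm tails work differently, so I can't assume that they do too. But if my sperm have quiet intervals, scoring whole clips would put healthy cells among the feeble, and we might reject a good batch.

So I'll start from amplitude over time and count the cells that stay low. For each pocket I'll compute the brightness standard deviation in a moving window, divided by an empty pocket's. Five seconds is a starting width that I'll vary, and killed sperm under the same flow will show what passive movement contributes. If there are two levels, I'll set a threshold and look for cells that fall below it and recover. Should none switch, whole-clip scores are adequate. Otherwise, the group gets the persistently low cells as a percentage of all cells, with the filming duration attached and the share of time spent quiet on a separate line.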